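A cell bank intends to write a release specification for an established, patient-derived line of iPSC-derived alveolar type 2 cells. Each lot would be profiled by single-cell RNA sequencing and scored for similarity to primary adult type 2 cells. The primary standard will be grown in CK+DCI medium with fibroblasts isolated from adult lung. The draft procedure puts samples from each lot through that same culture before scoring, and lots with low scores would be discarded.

Question 1. Why might the draft procedure reject a good lot?

Answer. The test culture could change the cells. In CK+DCI, MRC5 fibroblasts cause the SPC2-ST-B2 line to lose SFTPC and form a KRT17-high subset within a week, although most primary cells retain SFTPC. The bank's line and fibroblasts are different, so neither harm nor safety can be assumed.

Question 2. What would justify keeping a shared coculture?

Answer. Both populations would have to keep their identity in it. Split one suspension of the line onto inserts with and without the bank's fibroblasts. After seven days, sort EPCAM-positive cells and measure SFTPC and KRT17 by qPCR. Lower SFTPC or higher KRT17 with fibroblasts argues against matching.

Question 3. What procedure should the bank start with?

Answer. Plate the primary standard with its feeders 21 days before capture. Plate lot samples seven days before capture, without feeders, in Matrigel droplets at 400 cells/µL in CK+DCI. Sequence live epithelial cells without SFTPC selection, and base the release specification on these feeder-free samples.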